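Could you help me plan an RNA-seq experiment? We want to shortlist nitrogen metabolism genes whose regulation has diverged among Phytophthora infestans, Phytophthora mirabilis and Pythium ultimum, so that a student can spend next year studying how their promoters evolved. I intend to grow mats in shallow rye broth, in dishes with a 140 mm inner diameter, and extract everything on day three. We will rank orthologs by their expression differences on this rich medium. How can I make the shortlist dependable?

The most valuable change is to replace the common harvest day with harvests matched by what remains in the broth. These species use about half the free amino acids by 20% coverage and nearly all by 80%, without ceasing to grow. On day three, Ph. mirabilis should be near the first point, while Py. ultimum will have passed it about two days earlier. Your top genes could reflect different surroundings, leaving the student searching for promoter differences that are not there.

1. Prepare a single batch of broth and give each dish about 48 ml, or 3.1 μl per mm². Hold some back uninoculated, expecting roughly 3 mM free amino acids.
2. Use one plug per dish, and find out when your strains reach 20% coverage, about 63 mm across. Allow around a day for Py. ultimum, two for Ph. infestans and three for Ph. mirabilis.
3. Freeze each mat separately at that size and keep its broth. Inoculum vigor varies enough that every dish needs its own sample.
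4. Precipitate broth proteins with sulfosalicylic acid, then quantify free amino acids by analyzer.
5. Aim for 1.5 mM and drop overly depleted cultures. A window of 40–70% remaining is a sensible first choice, though not a validated one.
6. Collect another set at 80% coverage, aiming for about 0.03 mM, to see which candidates vary with culture stage. Report residual concentrations for all three species.

You may wonder what supports the older mats. Stored reserves and proteins in the broth are both possibilities, and the matter is unsettled. The assay will not resolve it or demonstrate starvation, so describe those samples as depleted. You would need matched cultures under either explanation.

Although this procedure has not been shown to outperform staging by size or time, it lets you verify each sample's conditions. Get the broth results before ordering libraries, and build the shortlist from the early cultures that pass.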